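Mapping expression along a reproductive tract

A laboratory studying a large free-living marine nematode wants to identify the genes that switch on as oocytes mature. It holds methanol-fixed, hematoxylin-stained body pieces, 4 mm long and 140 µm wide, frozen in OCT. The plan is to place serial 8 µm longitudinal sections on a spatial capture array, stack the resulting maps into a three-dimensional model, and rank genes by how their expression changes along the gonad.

The customary procedure is to mount the molded block and square its face to the blade, but this assumes that the worm lies parallel to that face. It may have frozen tilted or bowed, and capping the block with more OCT changes neither. An oblique section can pass through gonad at one position and body wall at another, so a change in depth can masquerade as a maturation gradient. Short fragments are also hard to stack reliably.

The tolerance is small. A straight piece of diameter d, length L and tilt θ gives about (d − L tan θ)/t complete sections of thickness t. Here that means about 17 when level, half as many at 1°, and none at 2°. The worm itself must therefore be placed in the cutting plane.

1. Freeze plain OCT on the chuck and section it to a continuous flat surface larger than the piece.
2. Lock the head angle and mark the chuck's rotation. The bed is a valid reference only while both are preserved.
3. Cut the stained piece out of its block, keeping it cold. Remove as much old OCT as possible, since a lump underneath recreates the slope.
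4. Rest its entire length on the bed, allowing a bowed piece to soften just enough to settle.
5. Apply a little chilled OCT and freeze at once, without melting the bed.
6. Retract the head, return the chuck to its mark and let the temperature equilibrate. Advance at 8 µm and collect from the earliest tissue, avoiding OCT overlap on the array.

Before modeling any gradient, confirm that both ends appeared within a few sections of each other. Evidence that the transfer improves sections and spares RNA is limited and does not cover unfixed tissue. Check first on spare material by comparing RNA integrity with and without re-embedding, pooling two or three pieces per extraction.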